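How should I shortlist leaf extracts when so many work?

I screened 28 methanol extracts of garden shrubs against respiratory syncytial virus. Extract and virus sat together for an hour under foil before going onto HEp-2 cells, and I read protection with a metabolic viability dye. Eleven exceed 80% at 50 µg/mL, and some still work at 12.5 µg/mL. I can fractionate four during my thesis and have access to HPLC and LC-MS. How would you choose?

Choose those that protect better than their pheophorbide A content predicts. This chlorophyll breakdown product occurs in most alcoholic leaf extracts and can be active at tens of ng/mL, even under foil. At 0.1% by mass it could explain an entire hit. Raw rankings reward it, inspecting major peaks misses it, and excluding every extract containing it throws away good candidates.

1. Measure it in all 28 extracts by HPLC at 650 nm, calibrating with an authentic standard.
2. Assay the pure compound with your virus, cells and lighting in three independent runs. Use up to twenty concentrations, closely spaced through the steep region. Fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection, EC50 gives half protection and h is the slope. Labs have had mixed results, so this check is essential. If it is inactive at your extracts' levels, correction adds little.
3. At every dose, compute c = dose × pigment mass fraction and excess = measured protection − P(c), keeping units consistent.
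4. Compare within a dose-dependent response, preferably at the lowest strongly protective, non-toxic dose. Dilute further if the prediction is nearly 100%, since saturation conceals other actives.
5. Run virus-free viability alongside. Toxicity can pull protection below prediction, and stimulated metabolism can push it above 100%.
6. Estimate noise from your controls, starting from about ten percentage points. Retain extracts with over 80% protection and a significant positive excess, allowing for error in both measurement and prediction. With negligible pigment, compare against zero plus noise.
7. If more than four remain, order them by excess and settle ties by lower effective dose.
8. Partition those between ethyl acetate and water. Repeat the comparison on both phases and on later fractions, because the pigment concentrates unevenly.
9. Use LC-MS to find features enriched in fractions with excess relative to inactive neighbors, then test pure candidates.

Excess could still reflect tannins, other chlorophyll derivatives or synergy. This way of setting priorities rests on thin evidence and has not been shown to deliver new antivirals.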